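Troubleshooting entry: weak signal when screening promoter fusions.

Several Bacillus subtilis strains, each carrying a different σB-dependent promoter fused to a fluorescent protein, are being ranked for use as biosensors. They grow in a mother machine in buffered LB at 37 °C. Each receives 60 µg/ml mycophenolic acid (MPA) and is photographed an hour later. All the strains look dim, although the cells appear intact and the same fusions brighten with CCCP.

A ranking from these images could discard good promoters, because induction has barely started. CCCP at 40 µM blocks ATP production directly and gives a transient response that is half-maximal in about 20 minutes. MPA probably acts more slowly because it works by depleting guanine nucleotides. Expect half-maximal signal at about 190 minutes, followed by a sustained high level.

To fix the screen, extend it as follows.

1. Time the tubing delay with dye, and count from the drug's arrival at the cells.
2. Image every 10 minutes for at least 10 hours.
3. For each fusion, calculate (mean signal − baseline)/(maximum − baseline), and find when it stays above roughly 0.9.
4. Choose four to six frames in which every responding strain is flat. Average these for each lineage, subtract its pre-stress baseline, and rank the strains.

Plan provisionally on scoring at 6–8 hours. That range is extrapolated from one setup, so let your own traces decide. Include DMSO and ΔrsbP controls to confirm that the late signal reflects energy-stress signalling.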